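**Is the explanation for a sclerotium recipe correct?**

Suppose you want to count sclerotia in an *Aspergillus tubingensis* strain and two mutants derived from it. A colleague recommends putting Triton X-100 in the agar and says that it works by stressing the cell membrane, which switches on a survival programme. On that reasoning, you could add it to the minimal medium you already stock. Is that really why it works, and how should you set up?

Membrane stress is only a possibility. How Triton induces sclerotia is unknown, so that explanation cannot tell you which medium to use. In *A. niger*, 1% Triton works in malt extract agar, whereas practical experience is that it fails in minimal and complete media. Its performance in other species has not been established, so test your parent strain first.

**Check.** Spread about 25–100 conidia per plate on malt extract agar with and without 1% (v/v) Triton X-100 (10 mL per litre). Incubate at 30°C and look on days 6 and 14.

**Choose the plates.** If sclerotia appear only with detergent, use those plates. If they appear on both, plain agar may be enough. If they appear on neither, try oatmeal or potato dextrose agar with 1% Triton, and wait for a responding parent before scoring mutants.

**Compare.** Run both mutants beside the parent on one medium batch, about three separate times, recording colony size and sclerotia per colony. Accept a zero only where the mutant grew adequately and the parent produced sclerotia.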